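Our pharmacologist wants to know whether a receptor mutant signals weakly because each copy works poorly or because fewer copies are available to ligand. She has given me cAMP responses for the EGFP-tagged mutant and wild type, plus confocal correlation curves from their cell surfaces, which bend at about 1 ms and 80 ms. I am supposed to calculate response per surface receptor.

Everything rests on my denominator. The 1 ms bend may be intact receptor diffusing on intracellular membranes. Fitting it as blinking would make a mutant retained inside look like a poor signaler. I'll use (slow 2D diffusion + fast 3D diffusion) × microsecond photophysics, and have both constructs remeasured with the pinhole twice as wide. Should the bend shift later, it is diffusion, and I'll divide cAMP by the particle number times the slow fraction, assuming equal brightness and similar cell areas. Should it stay, blinking is the right reading.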